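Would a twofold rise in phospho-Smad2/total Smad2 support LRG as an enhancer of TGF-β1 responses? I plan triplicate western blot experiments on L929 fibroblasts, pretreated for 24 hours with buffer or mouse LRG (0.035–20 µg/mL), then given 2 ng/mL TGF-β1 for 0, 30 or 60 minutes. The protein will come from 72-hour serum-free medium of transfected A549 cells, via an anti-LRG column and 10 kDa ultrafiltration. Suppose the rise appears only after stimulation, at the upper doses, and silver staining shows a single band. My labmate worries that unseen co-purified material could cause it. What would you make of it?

The most credible version of your labmate's worry is TGF-β itself. A549 cells secrete it, mostly in latent form, and it will accumulate over 72 hours. Most should flow through the anti-LRG column, but some could travel with LRG. Acid elution, if you use it, could activate that material, and a 10 kDa membrane would retain the 25 kDa dimer. At 20 µg/mL LRG, just 0.01% contamination by mass supplies 2 ng/mL, which silver staining could easily miss.

Now follow it onto the cells, where it sits for 24 hours before stimulation. Enough active TGF-β to double the response to 2 ng/mL should leave phospho-Smad2 raised at time zero. That signal can fade over a day, but the receptor downregulation and Smad7 feedback behind the fading would tend to blunt the next response. Your dose is also probably near the top of the acute response curve, so a little extra ligand would add little. Latent material would have to stay silent for a day and then become active just when you stimulate. None of these fits your pattern well.

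A different contaminant could prime the cells without signalling through Smad2 itself. Endotoxin is conceivable, but a cleanly handled mammalian preparation should contain little, and small elution components are largely removed if you exchange the buffer during ultrafiltration. Such a sensitiser isn't excluded, but nothing here points to one. Dividing by total Smad2 also accounts for simple changes in its abundance, provided that band stays reasonably steady.

So yes, I would take a dose-related twofold rise with an unchanged time-zero baseline as support for LRG enhancing TGF-β1-induced Smad2 phosphorylation in L929 cells. Showing that LRG immunodepletion removes the effect, or that a mock-transfected preparation lacks it, would strengthen the attribution, but co-purified material is the less likely explanation.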